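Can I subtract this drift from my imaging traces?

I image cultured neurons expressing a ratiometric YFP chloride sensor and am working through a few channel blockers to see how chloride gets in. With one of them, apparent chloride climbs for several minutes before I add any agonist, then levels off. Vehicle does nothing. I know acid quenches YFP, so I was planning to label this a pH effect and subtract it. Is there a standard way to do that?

**Best answer:** First repeat the blocker with external chloride cut to about 8 mM, using gluconate as the replacement. If the climb disappears, that supports real influx. If it survives, suspect pH or optical interference. The substitution can shift pH too, so check with a pH indicator.

Then record the drug's effect in current clamp. A blocker can depolarize a neuron and draw chloride in through whatever remains open. At room temperature, passive chloride tends toward [Cl]out × 10^(Vm/59), with membrane potential Vm in millivolts, so just 10 mV raises that level by about half. Your subtraction could erase a real change.

This requires Vm to be positive to the chloride reversal potential, which you can measure with a gramicidin perforated patch. Immature or chloride-loaded cells may not qualify. Direct evidence for the voltage explanation is thin, so see whether clamping voltage prevents your rise.

Meanwhile, record in tetrodotoxin with matched vehicle, let the drug's shift settle, report it separately, and measure agonist responses from the new plateau.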